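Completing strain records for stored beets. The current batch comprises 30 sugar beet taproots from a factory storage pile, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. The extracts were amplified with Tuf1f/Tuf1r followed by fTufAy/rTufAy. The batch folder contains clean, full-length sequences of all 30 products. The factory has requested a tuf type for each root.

1. Align the sequences with tuf-a, tuf-b1, tuf-b2 and tuf-d references and assign types as usual, since the reads cover the distinguishing positions.
2. Run no further PCR. Rescue with fusAF1/tufBR1 and then fusAF2/tufBR1 is needed when infected beets give weak or absent standard products, but every root here yielded a good sequence.
3. Skip digestion. TaiI exposes the tuf-d that HpaII alone overlooks, and sequencing already identifies it.
4. Report all 30 as typed with the standard primers, so that the factory knows coverage was complete.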